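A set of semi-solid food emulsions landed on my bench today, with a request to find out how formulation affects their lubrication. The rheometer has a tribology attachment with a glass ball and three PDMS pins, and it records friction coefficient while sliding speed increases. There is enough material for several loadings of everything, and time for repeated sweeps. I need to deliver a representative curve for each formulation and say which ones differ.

What counts as a repeat here? With a stable lubricant I would sweep several times and keep the settled curves. With an emulsion, the measurement itself seems able to coalesce droplets and coat the contact with fat. The boundary peak then tends to become lower and narrower. Some formulations barely change while others change a good deal, so either dropping sweep one or pooling everything could shrink the differences I am looking for.

A repeat must therefore be a fresh aliquot, and my representative Stribeck curve must be the mean of the first sweeps.

I'll handle and rest every aliquot alike, do no running-in once it is loaded, and record three ascending sweeps. Then I'll average across aliquots at each speed, making one curve per sweep number. Error bars will be standard deviations across independent batches if I have them, and across aliquots otherwise.

I need to see the raw first sweeps before trimming anything. A small trough, perhaps near 0.3–0.5 mm/s, could mean that breakdown has already begun, and I'll flag the rest of any such trace.

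The later curves tell me about shear stability. For each aliquot I'll subtract the third peak height from the first and divide by the first. There is no standard value to expect, but a small fraction with no narrowing and no trough points to a stable emulsion.

For the formulation comparison, I'll take first-sweep friction at the peak and at speeds fixed now: 2, 20 and 200 mm/s. These span the range suggested for eating, where gaps may be smaller. I'll also note whether the ranking survives into sweep three.

Could the pins themselves be bedding in? The same sequence with a stable Newtonian oil on unused pins will check that. If it drifts likewise, I'll condition and clean the pins before sample loading.

My report should admit that the evidence is largely from model spreads and that better prediction of mouthfeel is unproven. Micrographs taken before and after sliding will let me test for coalescence myself.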